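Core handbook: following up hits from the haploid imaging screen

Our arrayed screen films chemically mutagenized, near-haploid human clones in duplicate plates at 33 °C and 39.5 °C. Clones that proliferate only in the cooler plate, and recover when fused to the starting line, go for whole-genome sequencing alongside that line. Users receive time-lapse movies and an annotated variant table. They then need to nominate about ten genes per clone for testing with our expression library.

A growth difference between two temperatures can reflect a change in either a protein's function or the cell's need for it. A clone with no functional copy of a gene may therefore thrive in the cool plate. Searching only for fragile essential proteins misses such clones.

1. Locate the failure. Review the movies, then stain DNA, tubulin and actin after roughly a day in each condition. The affected stage will guide your nominations.
2. Subtract the starting line's variants. Retain hemizygous or homozygous missense, in-frame, nonsense, frameshift and canonical splice changes. Position within the gene is no reason for exclusion, because even total loss can be conditional.
3. Sort by relevance to the failure. Include adjacent processes, since one gene can produce several appearances. Trust annotation less when cells simply stall.
4. Nominate two sets. Choose conserved substitutions in essential genes for one, and truncations or damaging substitutions in any gene for the other. Ignore dependency scores for the second set, because screens at 37 °C cannot reveal a need that begins above it. Take convincing functional matches first and split the spare slots.
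5. Raise genes that recur in unrelated clones, as recurrence suggests causation. Keep those with paralogs, which may not compensate, and missense proteins that pass routine abundance, localization or activity tests, which may miss the relevant function.
6. Express both alleles. Only wild-type cDNA should restore proliferation and shape. Blot cells from the cool plate to learn whether protein was present before heating.
7. Delete the gene in the starting line, isolating clones at 33 °C so that they survive. Film them at 33, 37 and 39.5 °C. Heat sensitivity reversed by re-expression establishes a temperature-dependent requirement.

Mammalian evidence for conditional nulls is narrow, so their frequency is unknown, and thresholds may vary by cell type. Keep both sets, and use other filters for dominant clones.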